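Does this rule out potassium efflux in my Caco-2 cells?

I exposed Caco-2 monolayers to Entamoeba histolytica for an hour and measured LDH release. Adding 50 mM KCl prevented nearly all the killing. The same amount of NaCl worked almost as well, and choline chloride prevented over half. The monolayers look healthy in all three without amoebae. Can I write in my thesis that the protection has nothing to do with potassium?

Sodium and choline chloride can themselves suppress amoebic killing, so at 50 mM protection may be near its ceiling and conceal a severalfold advantage for potassium. You can't rule it out yet.

Titrate each salt twofold from about 1.5 to 50 mM added cation, including potassium sulfate at half the molarity. Subtract salt-matched background, set killing without added salt to 100%, and fit each half-inhibitory concentration (IC50). Divide the control IC50s by KCl's. Ratios reliably above one, with both potassium salts similarly potent, support selectivity even though everything protects at the top dose.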